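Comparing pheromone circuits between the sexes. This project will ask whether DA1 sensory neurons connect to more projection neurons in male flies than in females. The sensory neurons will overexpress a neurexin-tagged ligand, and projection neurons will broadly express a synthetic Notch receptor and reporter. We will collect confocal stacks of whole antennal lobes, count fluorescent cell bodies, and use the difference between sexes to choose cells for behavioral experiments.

A cell-body count does not say which glomerulus each neuron serves. Overexpressed neurexin fusions can label non-partners despite reaching active zones, so an apparent sex difference could be a difference in false labeling. Extrasynaptic ligand is the better-favored source of these errors, ahead of a simple surplus of active ligand.

1. Add separate synaptobrevin and syndecan crosses, with the neuroligin-domain receptor. Both fusions limit uniglomerular labeling to donor glomeruli.
2. Image 10–20 lobes per ligand in each sex. Findings are not uniform across labs, so validate locally.
3. Include driverless males and females, since each sex needs its own baseline.
4. Assign every labeled uniglomerular neuron to DA1 or another glomerulus by its dendrites. This is the decisive step, because it exposes wrong partners.
5. If mismatches exceed baseline, try a different domain or less ligand, then rescore to learn whether it helped.
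6. Report how often each partner appears, because selective ligands can miss real connections.

Compare the sexes only with a ligand that labels DA1 partners and keeps mismatches at baseline in both.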